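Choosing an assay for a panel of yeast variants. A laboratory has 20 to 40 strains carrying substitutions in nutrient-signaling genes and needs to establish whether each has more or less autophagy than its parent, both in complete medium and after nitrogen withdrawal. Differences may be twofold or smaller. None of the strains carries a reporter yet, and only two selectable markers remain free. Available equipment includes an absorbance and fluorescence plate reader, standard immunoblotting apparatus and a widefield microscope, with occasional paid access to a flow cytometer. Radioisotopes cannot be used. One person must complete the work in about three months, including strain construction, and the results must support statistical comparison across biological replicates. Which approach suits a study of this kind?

Use the Pho8Δ60 alkaline phosphatase assay in 96-well format. It measures bulk flux, can resolve differences below twofold after starvation, and needs only your plate reader. Its weakness is the low signal in complete medium, so test that early. Division dilutes the activated enzyme, so an active variant can resemble its parent even at matched growth rates, while a slow grower may read high.

1. Spend the first month on construction. Use one marker to replace the PHO8 promoter and first 60 codons with a strong constitutive promoter such as TDH3, and the other to delete PHO13, which contributes background with p-nitrophenyl phosphate. Verify by PCR and keep two independent clones each.

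2. Meanwhile, pilot the parent and an atg1Δ derivative, made by crossing or marker recycling, to establish background and variability. Harvest 2 to 5 OD units at OD600 0.5 to 0.8, and after washing and four hours in SD-N. A two-hour sample helps catch altered kinetics. Also arrest a fed portion, preferably in synthetic complete medium, at OD600 0.3 with fresh 200 mM hydroxyurea for four to eight hours to let signal accumulate. If the parent stays at baseline, include this for the panel, since negatives from dividing cultures alone are inconclusive.

3. In the second month, collect at least four biological replicates on separate days, with the parent and atg1Δ in every batch. Freeze the pellets, since lysis is the bottleneck.

4. Bead-beat and assay at 37 °C with about 1.25 mM substrate in pH 8.5 Tris buffer containing magnesium, zinc and Triton X-100. Stop within the linear range, read at 405 nm and normalize to protein.

5. Analyze log-transformed activities with day as a blocking factor and Dunnett's comparisons against the parent. Report each condition separately, because fold induction magnifies noise in the basal value.

Keep the last month for confirming hits by GFP-Atg8 processing, allowing for a plasmid marker by using the original strains. Those blots are also useful when basal Pho8Δ60 activity is indistinguishable from atg1Δ, although signaling mutations can alter ATG8 expression. Variants may respond differently to hydroxyurea, so check in hits that it slows growth without lowering Sch9 phosphorylation, a readout of TORC1.

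If construction is limiting, the fluorescent assay with α-naphthyl phosphate works without deleting PHO13, provided your reader handles about 345 nm excitation and 472 nm emission. Rosella cytometry is better if you expect mixed populations, but occasional paid access makes it awkward for the whole panel.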